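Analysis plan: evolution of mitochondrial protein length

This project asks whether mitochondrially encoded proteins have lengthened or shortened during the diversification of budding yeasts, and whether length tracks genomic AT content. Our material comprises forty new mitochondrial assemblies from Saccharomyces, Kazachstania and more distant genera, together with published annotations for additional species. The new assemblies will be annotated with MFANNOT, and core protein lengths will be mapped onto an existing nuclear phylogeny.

1. All coordinates will come from MFANNOT run with `-g 4`. Table 3 permits starts at AUA, which is not a demonstrated initiator in these genes and is plentiful in AT-rich flanks. The resulting extensions could mimic both a lineage effect and a relationship with AT content, while passing screens for internal stops. Table 4 has the same stop codons and will not introduce early termination.

2. Each species' translation code will be chosen independently. Saccharomyces takes table 3. For unfamiliar species, we will use Codetta or conserved alignment columns, assigning table 3 where CUN encodes threonine and table 4 where it encodes leucine. Where CUN is reassigned but AUA appears to remain isoleucine, we will use a custom table. Assignments for rare codons will be marked uncertain.

3. For species that do not use table 4, we will discard MFANNOT's proteins, join the exons from step 1, translate them with the chosen code and correct the table in exported records.

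4. Published annotations will be curated to the same standard before pooling, so that annotation practice cannot masquerade as evolution.

5. Every core gene will be checked for an initial AUG and aligned with curated homologs. Overhangs running from AUA to the conserved methionine will be removed unless direct evidence supports the alternative start.

6. Truncations, readthroughs and intron errors will be reviewed separately. Genuine +1 frameshifts, which occur in some Kazachstania, will be annotated manually.

7. A diagnostic run under table 3 will show how far starts move in our assemblies. Extensions of a few to a few dozen residues are plausible, but that range is only an estimate from base composition.

8. Only the curated lengths will be mapped onto the tree and tested against AT content, allowing for shared ancestry.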